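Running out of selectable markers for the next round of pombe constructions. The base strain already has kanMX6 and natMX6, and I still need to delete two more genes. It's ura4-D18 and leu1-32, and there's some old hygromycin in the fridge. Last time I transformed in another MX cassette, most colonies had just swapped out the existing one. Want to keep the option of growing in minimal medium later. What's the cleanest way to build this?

I'd delete one gene with ura4+ and the other with leu1+ or budding yeast LEU2. Neither shares sequence with your MX cassettes, and the finished strain will grow in minimal medium without uracil or leucine.

Use ura4+ for the harder target, since ura4-D18 leaves essentially no homology for the standard cassette. For the second, LEU2 avoids conversion of the leu1-32 point mutation, although a single copy can complement weakly, so allow extra time for colonies. Use 300 to 500 bp flanks, select on EMM lacking the relevant supplement, and confirm both junctions and loss of the ORF by PCR.

If you'll want leu1-32 for plasmids later, use hphMX6 for the second gene instead. Swapping happens through the shared TEF promoter and terminator, so use long flanks, recover overnight, select on YES with 100 µg/ml hygromycin, and replica plate to G418 and nourseothricin to find colonies resistant to all three. Better still, make that deletion in an MX-free strain and cross it in. Test the old hygromycin first on sensitive and, if available, resistant cells.

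If more constructions are coming, recycle ura4+ by transforming in the joined flanks and selecting on 1 g/l 5-FOA. For later G418 selection in minimal medium, use glutamate instead of ammonium as the nitrogen source.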